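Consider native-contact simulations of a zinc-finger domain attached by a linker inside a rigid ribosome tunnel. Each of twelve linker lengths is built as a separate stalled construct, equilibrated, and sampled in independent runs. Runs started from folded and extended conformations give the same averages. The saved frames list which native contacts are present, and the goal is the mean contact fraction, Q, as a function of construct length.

The estimator follows from what generates the frames. In a growing chain, two clocks run together: the interval between additions, t_add, and the time needed to diffuse outward, t_move. When t_add is much smaller than t_move, residues can apparently accumulate in the tunnel and raise Q. An average at a given length then depends on growth history, and must be checked against tenfold slower growth.

Here each construct keeps the same length throughout. No residues arrive, so t_add is effectively infinite, and agreement between starting conformations indicates that the initial packing has been forgotten. The frames therefore sample the equilibrium distribution at that length.

Let n be the number of native contacts formed in a frame and N the number in the folded domain, so that Q = n/N. Because conformations already appear in proportion to their equilibrium probabilities, the plain average over frames estimates mean Q. For M equally long independent runs, average the M run means, and take their standard deviation divided by √M as the standard error.

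Plot these values against length as usual. No elongation-rate test is needed.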